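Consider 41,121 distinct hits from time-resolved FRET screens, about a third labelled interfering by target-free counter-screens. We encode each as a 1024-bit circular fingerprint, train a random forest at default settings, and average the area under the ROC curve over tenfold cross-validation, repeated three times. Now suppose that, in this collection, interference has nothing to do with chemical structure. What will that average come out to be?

Screening hits tend to come in families of close analogues, and random tenfold splitting puts members of the same family in both the training and test sets. This often flatters a fingerprint model, because it can score well by recognising a compound's relatives. We should ask whether that could lift our result.

It helps only if relatives tend to share a label. We have supposed that interference has nothing to do with structure, so knowing that one analogue interferes tells us nothing about the next. The compounds are distinct, so we are not testing on repeated copies of training records. Even two compounds with identical fingerprints would have matching labels only as often as chance allows.

A default random forest will grow deep trees and fit its training data almost perfectly, but we score it on held-out compounds, where the memorised noise is useless. The imbalance between classes does not help either. Calling everything non-interfering would give about 67% accuracy, but the area under the ROC curve is the probability that a randomly chosen interfering compound ranks above a randomly chosen non-interfering one. When the scores are unrelated to the labels, that probability is one half, whatever the class proportions.

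We can also estimate the scatter. Each test fold holds about 4,100 compounds, of which roughly 1,370 interfere, giving a standard error of roughly 0.01 per fold. Averaging over ten folds brings that down to roughly 0.003 or 0.004. The three repeats smooth out the luck of the splits, although they add less precision than new data would because they reuse the same compounds.

We should therefore get an average of about 0.50, very probably between 0.49 and 0.51.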